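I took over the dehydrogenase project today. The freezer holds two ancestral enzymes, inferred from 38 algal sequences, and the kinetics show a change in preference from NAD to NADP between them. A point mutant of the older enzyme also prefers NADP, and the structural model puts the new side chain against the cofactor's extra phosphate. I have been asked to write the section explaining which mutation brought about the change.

Each descendant lineage has only a few representatives, which bothers me. Independent, later gains of such a useful residue could have been reconstructed as one ancient substitution, and the kinetics and structure would look just as convincing.

I'll collect all usable homologs, especially early-branching algae within those lineages and close outgroups, then redo the tree and both ancestors. I'll count origins, subsample to check that the placement settles, and assay the resulting candidates in the new older enzyme. Until placement and effect both hold, my draft says "sufficient," with timing provisional.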